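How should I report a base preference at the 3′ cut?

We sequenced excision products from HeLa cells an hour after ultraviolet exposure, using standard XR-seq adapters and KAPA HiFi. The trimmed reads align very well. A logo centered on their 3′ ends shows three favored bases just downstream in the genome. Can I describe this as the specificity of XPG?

Best answer: First compare that motif with your adapter's first three bases. KAPA HiFi can amplify unligated fragments by priming on matching insert bases. Trimming deletes those bases, so the read ends too near the lesion and they appear downstream as a motif.

For each read length, measure how often the next three genomic bases, respecting strand, match the adapter's start. Divide by the product of their background frequencies. If matches are enriched, especially in short reads, discard matching reads at every length, filter background sites identically, and redraw the logo.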